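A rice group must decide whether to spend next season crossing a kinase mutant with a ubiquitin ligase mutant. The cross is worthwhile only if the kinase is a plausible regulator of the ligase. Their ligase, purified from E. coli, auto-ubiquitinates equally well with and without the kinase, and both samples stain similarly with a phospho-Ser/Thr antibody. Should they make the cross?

**What would most people try first, and why does it fail?** They would compare the ladders and cancel the cross. However, bacterial kinases may already have phosphorylated and activated the ligase. How often this happens is unknown.

**What should precede the decision?** Compare phospho-signal per unit of ligase, and activity, in untreated, mock-treated, phosphatase-treated and rephosphorylated portions. Remove the phosphatase before adding kinase.

**Which outcome supports crossing?** Both readouts should fall with phosphatase and recover with active kinase, but not dead kinase. Activity that survives verified dephosphorylation weakens the case.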